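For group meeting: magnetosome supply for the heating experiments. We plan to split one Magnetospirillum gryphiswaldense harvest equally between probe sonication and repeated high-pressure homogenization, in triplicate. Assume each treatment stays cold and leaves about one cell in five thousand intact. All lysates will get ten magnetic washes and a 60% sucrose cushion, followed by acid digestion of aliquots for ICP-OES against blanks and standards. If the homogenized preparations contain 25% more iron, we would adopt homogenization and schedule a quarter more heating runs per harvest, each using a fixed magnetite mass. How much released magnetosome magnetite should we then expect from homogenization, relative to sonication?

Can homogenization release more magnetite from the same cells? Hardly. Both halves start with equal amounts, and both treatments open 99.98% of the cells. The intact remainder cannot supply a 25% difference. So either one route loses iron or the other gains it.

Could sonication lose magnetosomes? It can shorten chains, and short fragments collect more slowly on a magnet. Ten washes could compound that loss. That would be a real difference in usable magnetite, which is what the heating schedule depends on.

Could the extra iron instead be something other than free magnetosomes? With poorer lysis it could. Whole cells follow the magnet, can pass through sucrose, and carry both unreleased crystals and other cellular iron, so they inflate the reading. But here only one cell in five thousand survives. Even if each held four times as much total iron as magnetite iron and was recovered as well as free crystals, they would add less than 0.1%.

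Soluble iron from the broken cells should leave during ten washes, and the blanks cover reagent iron. A homogenizer in good order is unlikely to shed enough metal to rival a preparative harvest. Total iron is therefore a reasonable measure of free magnetite in both arms.

If the triplicates agree, I would expect about 1.25 times as much released, purified magnetite from homogenization. Adopt it and schedule a quarter more heating runs as planned.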